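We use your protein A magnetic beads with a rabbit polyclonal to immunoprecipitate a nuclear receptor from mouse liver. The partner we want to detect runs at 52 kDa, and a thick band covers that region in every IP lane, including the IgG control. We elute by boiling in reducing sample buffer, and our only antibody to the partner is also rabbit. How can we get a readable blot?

That band is almost certainly the heavy chain of your IP antibody, which runs at about 50 kDa and is recognized by your anti-rabbit secondary. The easiest fix is a conformation-specific anti-rabbit secondary, such as TrueBlot or VeriBlot, which detects the native blotting antibody while largely ignoring denatured IgG. Start at about 1:1,000, block in 5% milk and keep boiling with fresh reducing agent, because incompletely denatured IgG will still show.

If too much signal remains, these are the alternatives:

- A light-chain-specific anti-rabbit secondary moves most of the antibody signal to about 25 kDa. Directly conjugating HRP to your partner antibody avoids a secondary altogether, but needs a carrier-free preparation.
- Crosslinking the antibody to the beads is best if the mass of heavy chain distorts that region. Use 20 mM fresh DMP in 0.2 M triethanolamine pH 8.2 for 30 minutes at room temperature, quench with Tris and remove uncoupled antibody with a brief acid glycine wash. After the IP, elute with 0.1 M glycine pH 2.5 and neutralize immediately. Check receptor recovery, since crosslinking can reduce antibody activity.
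- Eluting in nonreducing sample buffer at 70°C for ten minutes keeps most IgG at 150 kDa or above. You can try this today with your current secondary, provided the partner antibody recognizes unreduced protein.

Boiling can also release protein A, which runs in a similar region and binds rabbit antibodies. If a lane of boiled beads alone shows the band, switch to glycine elution. Liver contributes mouse IgG from blood too, so preclear the lysate with plain beads and use only 1 to 2 µg of IP antibody if recovery allows.

On the next blot, include input and an identically treated IgG control. You can trust a 52 kDa band that lines up with the input and appears only in the receptor IP.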